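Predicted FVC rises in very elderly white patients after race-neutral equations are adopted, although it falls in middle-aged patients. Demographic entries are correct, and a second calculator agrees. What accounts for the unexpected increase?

The likeliest explanation is that the old and new prediction curves cross in old age. GLI Global, the usual race-neutral set, was refitted to pooled, reweighted data, so the earlier predictions do not bound it. It predicts less for white patients in middle age but declines more slowly, overtaking GLI 2012 in the late seventies in women and around 90 in men, earlier in taller people.

The probable reason is that each ancestry group has one weight across all ages. White participants, who have the largest volumes, still dominate the oldest data, so the changing mix looks like slower ageing. If your previous set was NHANES III or ECSC, extrapolation may also contribute, as their data ended at about 80 and 70 respectively. Agreement between calculators confirms the arithmetic, but data are sparse beyond about 80, and which prediction better describes healthy 90 year olds is uncertain.

To confirm the crossover, fix sex and height, calculate both predictions from 40 to 95 in five year steps, and plot the difference. A smooth crossover reflects the equations themselves, whereas a kink or plateau suggests the software is capping age or switching sets. Plot the lower limit of normal too, since it need not move with the predicted value.

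A smooth crossover needs no correction. Recalculate earlier results with the new set, follow individuals in litres, and note the change on reports so that a lower percent predicted or slowly drifting z score isn't mistaken for deterioration. If a conclusion depends on it, also report GLI 2012 Other, which needs no ancestry assignment and keeps the 2012 age curve.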